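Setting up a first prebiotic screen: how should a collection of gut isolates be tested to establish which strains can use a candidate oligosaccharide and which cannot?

Grow each isolate anaerobically in low-carbohydrate media with the oligosaccharide as the only added sugar, then confirm both users and apparent non-users by checking whether the substrate disappears.

I'd use sugar-free YCFA for most gut anaerobes and modified MRS without glucose, plus 0.05% cysteine, for bifidobacteria and lactobacilli. Defined minimal medium gives cleaner results for Bacteroides. Add filter-sterilised sugars at 0.5% w/v, since autoclaving can break them down, and reduce media and plates in the chamber for at least a night.

Include these conditions:

- The candidate oligosaccharide tests for utilisation.
- No added sugar gives each strain's background growth.
- Glucose, or another sugar the strain uses, shows that the medium supports it.
- Uninoculated wells provide blanks and reveal contamination.
- A known user, if available, checks the assay, and FOS makes a useful benchmark.

Check each isolate's identity and purity, then inoculate fresh cultures at 1% into 200 µL in 96-well plates. Wash the cells in reduced buffer or use a low-sugar preculture to limit carryover. Run triplicates on two or three separate days, sealing plates against evaporation. Incubate at 37 °C and read OD600 every 30 minutes for 48 hours, or 72 for slow growers. Without an anaerobic reader, read replicate plates at 0, 24 and 48 hours and measure final pH. Hungate tubes suit strains that grow poorly in plates.

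Score each strain against its own no-sugar control. A reproducible gain of 0.2 OD is a reasonable starting cutoff, with 0.1 to 0.2 treated as borderline. If the positive control fails, retest in another medium. Even with good growth on glucose, a medium can hide oligosaccharide use, which needs additional enzymes or transporters. How often this happens is unclear, so test negatives in a second medium with its own controls, making yeast-Casitone (YCFA without fatty acids) one of the two.

Freeze supernatants and compare them, including negatives, with uninoculated medium by TLC, or HPAEC-PAD to see which chain lengths were consumed. Record growth-only negatives from one medium as "undetermined", and substrate left intact in both as "use not detected", listing the conditions. Commercial preparations often contain 5 to 10% simple sugars, enough to produce false positives, so check the certificate of analysis and include a control containing just those sugars at matching concentrations.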